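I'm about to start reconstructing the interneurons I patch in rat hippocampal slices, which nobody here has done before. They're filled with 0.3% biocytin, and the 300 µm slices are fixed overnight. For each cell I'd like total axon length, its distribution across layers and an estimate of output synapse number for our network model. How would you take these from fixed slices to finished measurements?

I'd develop the slices with DAB without resectioning, trace in 3D and estimate synapses from bouton counts.

1. Wash in phosphate buffer, quench in 1% hydrogen peroxide for 20 minutes and rinse.
2. Incubate in avidin-biotin-peroxidase complex (1:100, 0.3% Triton) for 24 to 48 hours at 4°C.
3. Wash and develop in 0.05% DAB with nickel and 0.01% peroxide, watching until fine collaterals appear. Practise on spare fills.
4. Mount in Mowiol with spacers, since dehydration can halve thickness.
5. Trace the axon and layer boundaries in Neurolucida with a 60x or 100x oil objective of sufficient working distance, flagging cut ends. Correct for shrinkage, especially in z, and export length per layer.
6. Count swellings about twice the shaft width along ten randomly chosen 50 µm segments per layer. Multiply each layer's density by its axon length and sum.

One synapse per bouton is a reasonable starting assumption, though some make several or none, so vary it in your model. To calibrate by electron microscopy, prepare a few cells with glutaraldehyde and no Triton. Report totals as within-slice values, because slicing removes much of the arbor.

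If you need markers such as parvalbumin or lack Neurolucida, use fluorescent streptavidin (1:500), confocal stacks and Fiji's free SNT plugin.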